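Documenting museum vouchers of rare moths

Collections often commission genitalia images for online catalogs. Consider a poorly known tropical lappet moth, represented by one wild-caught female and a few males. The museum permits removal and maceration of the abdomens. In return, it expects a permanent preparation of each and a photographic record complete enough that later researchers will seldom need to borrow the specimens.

The customary sequence is to clean, extend and photograph, but it records only what survives handling. In mimallonid moths, pouches next to the papillae anales can hold apparently male-derived setae, most of which may spill on extension alone. This loss is barely documented, and its relevance to lappet moths is unknown, but an irreplaceable female justifies checking.

First photograph any readily detached setae on the males. With separate instruments, place the macerated female abdomen in clean water. **Image the retracted terminalia from both surfaces, submerged and focus-stacked, before any brushing, squeezing or flushing.** Note the side and fullness of any pouch. Extend the segments slowly, bottle expelled material by side, and repeat the views to reveal what was lost.

If neither pouches nor lodged material appear, routine preparation follows. Otherwise, clean and stain gently, sparing sacs on the apophyses, take final images and store everything in glycerol. Catalog both states. Setae that match the male's, differ from the female's and have no corresponding sockets in the pouch suggest transfer during mating, although their function remains open.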